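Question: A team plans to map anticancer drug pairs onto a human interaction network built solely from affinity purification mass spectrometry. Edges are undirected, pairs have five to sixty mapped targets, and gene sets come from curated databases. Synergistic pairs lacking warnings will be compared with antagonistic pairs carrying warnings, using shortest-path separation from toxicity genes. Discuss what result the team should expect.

Model answer: The objects being compared vary greatly in size, and the measure may be sensitive to this. A signal with two sources is easily credited entirely to the interesting one. Thus, in fluorescence anisotropy, nucleic acids in a lysate make a free probe read as though it had bound protein, probably because viscosity slows its rotation.

Here the unwanted source could be abundant or highly connected targets, which offer shortcuts to most genes. This is a plausible, untested account of a pattern on STRING, where synergistic pairs lacking warnings tend to be closer to both toxicity and disease genes. The team should suspect the same on its own network, in which case the unflagged pairs would be mistaken for the dangerous ones.

It should therefore avoid equating closeness with risk. Measuring separation from disease genes and unrelated sets, alongside random targets matched for number and degree, should show whether proximity is indiscriminate, although correction need not restore the intuitive order. It should then run a random walk with restart 0.5, keep non-seed genes above the elbow, and calculate preranked enrichment for sets of 5–500 genes. If the STRING pattern transfers, synergistic pairs will lead on disease enrichment and flagged pairs on general toxicity and liver injury. Cardiotoxicity and neurotoxicity need separate inspection, since their reversal can survive propagation.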